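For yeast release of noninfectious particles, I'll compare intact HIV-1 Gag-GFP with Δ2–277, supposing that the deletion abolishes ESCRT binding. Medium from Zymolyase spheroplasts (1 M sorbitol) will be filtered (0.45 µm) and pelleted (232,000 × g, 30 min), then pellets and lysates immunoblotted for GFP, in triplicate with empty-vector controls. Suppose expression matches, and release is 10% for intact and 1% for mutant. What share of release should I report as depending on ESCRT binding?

Your numbers give a 90% drop, but assigning it to ESCRT binding requires the mutant to reach the membrane and assemble normally. Residues 2–277 cover all of matrix and essentially the whole N-terminal domain of capsid. You lose glycine 2, which receives the myristate, and the basic patch that binds the plasma membrane. Gag without myristate is already severely defective for release, including from yeast spheroplasts, so this alone could explain the entire tenfold drop. Matching expression in lysates would not reveal it. The known PTAP and YPXL motifs that recruit ESCRT machinery are also in p6, which your mutant retains. Even granting that ESCRT binding is abolished, you have removed an earlier requirement as well.

The handling could distort the numbers too. Zymolyase contains protease activity and leaves fragile cells, and any Gag aggregates or membrane fragments that leak out may pass the filter and pellet. Lysis of roughly 1% of cells could supply much of the mutant signal, and empty vector cannot control for that. Sorbitol slows sedimentation, but your spin should still recover full-sized particles in a small rotor, and filter losses should be modest at this pore size. These effects make the 1% uncertain, but are much less likely to explain the gap than lost membrane binding.

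I would report that Δ2–277 reduces pelletable Gag release by about 90%, and give no ESCRT-dependent share, because this comparison cannot determine one. The likeliest explanation is failed membrane targeting. To measure ESCRT dependence, compare intact Gag-GFP in wild-type yeast and ESCRT deletion strains such as vps23Δ and vps4Δ, with G2A Gag as the membrane-binding control. Check localization and membrane flotation, blot the medium for Pgk1 to assess lysis, and confirm that released Gag is protected from protease. Attributing release specifically to binding would need a binding mutant that passes those checks.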